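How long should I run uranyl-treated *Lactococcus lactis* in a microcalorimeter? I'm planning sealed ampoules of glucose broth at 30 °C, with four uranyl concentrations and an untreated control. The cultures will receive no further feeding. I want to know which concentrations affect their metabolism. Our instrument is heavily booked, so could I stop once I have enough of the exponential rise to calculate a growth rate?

Your proposed stopping point comes before the second heat-flow peak, and that is where uranyl shows itself. In the strain where this is established, increasing doses lower that peak and shift it to lower cumulative heat, while early growth hardly changes. You could easily call an active concentration inactive.

Leave the ampoules in until the signal is close to baseline. If slots are scarce, begin with your lowest and highest doses plus a vehicle control, each in triplicate from the same inoculum. Include uranyl in sterile broth and subtract those blanks.

Integrate the corrected signal from inoculation, then graph heat flow against that running total. Read the early growth rate from the initial slope, and measure how high each later peak stands and where it falls on the heat axis. Look at the ordinary time traces as well, as the new graph conceals lag.

Where later peaks depart from the control by more than both replicate scatter and the slope change account for, report the phases separately. Book the longer run.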